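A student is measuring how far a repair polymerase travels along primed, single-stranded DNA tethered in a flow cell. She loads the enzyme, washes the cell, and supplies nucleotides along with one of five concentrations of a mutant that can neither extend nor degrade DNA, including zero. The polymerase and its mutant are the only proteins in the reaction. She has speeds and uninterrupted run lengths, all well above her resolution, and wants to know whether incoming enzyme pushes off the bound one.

Begin with how a run ends. An enzyme moving at speed v stops spontaneously at rate k₀ or is displaced at rate k_ex·c, where c is the mutant concentration. Independent rates add, so the mean duration is 1/(k₀ + k_ex·c), and the mean length is

L = v/(k₀ + k_ex·c).

At a replication fork, dead polymerase may also bind and stabilize the helicase. Then k₀ depends on c, runs can lengthen, and matched active-enzyme and helicase-only controls are needed to interpret them.

This reaction contains no helicase or other partner to stabilize. The student can therefore take k₀ as constant and use the ordinary competition analysis. Rearranging gives

v/L = k₀ + k_ex·c.

She should obtain L from an exponential fit at each concentration, divide the measured speed by it, and fit a straight line against c. The intercept is the spontaneous stopping rate, and the slope is the displacement rate constant.

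A mutant that merely occupies an already vacated primer cannot shorten the preceding run. A positive slope therefore supports displacement, while a flat line sets an upper bound over her concentration range.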